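The Pitx3-eGFP reporter is meant to pick dopamine neurons out of the mouse midbrain. Sort the green cells, though, and you also collect neurons with little or no dopamine machinery, whose RNA gets reported as that of dopamine cells. Whatever a tag catches inherits the name of what you were fishing for.

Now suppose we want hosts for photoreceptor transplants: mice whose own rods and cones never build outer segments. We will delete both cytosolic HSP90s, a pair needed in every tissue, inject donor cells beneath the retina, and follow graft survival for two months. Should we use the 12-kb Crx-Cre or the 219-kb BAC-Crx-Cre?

Again one tag decides who is included, and bystanders that share it share the treatment. Cre replaces the green protein, and for the 12-kb line our bystanders are the pigment epithelium and parts of the brain. Those hosts develop whorled retinas, grow poorly and die early. We don't know that the epithelium causes the whorls, but grafts depend on it, so we might blame good donor cells for a bad host.

A sorter can add a second gate, but we cannot undo a deletion. So take the BAC line, which preserves early layering and growth while still blocking outer segments. Confirm the construct, cross it to tdTomato, and make sure you see red photoreceptors against unlabelled epithelium before you graft.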